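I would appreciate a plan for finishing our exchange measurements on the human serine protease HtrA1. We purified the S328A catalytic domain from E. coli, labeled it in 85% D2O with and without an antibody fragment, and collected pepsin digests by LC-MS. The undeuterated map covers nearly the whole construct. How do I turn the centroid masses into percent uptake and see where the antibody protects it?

You need a fully deuterated control, and the ordinary preparation will do. With an active protease, that preparation can go wrong because the enzyme may digest itself in the denaturant, losing peptides that contain its preferred residues. One then makes controls with and without an active-site inhibitor. Your construct, however, has alanine in place of the catalytic serine, residue 328. It cannot cleave itself, so there is no reason to add an inhibitor or a second tube.

1. Take the same S328A stock that you used for labeling, without the antibody fragment. One control preparation serves both states, since their HtrA1 peptides are the same.
2. Dilute it into deuterated buffer near neutral pH with reductant and 6 M deuterated guanidine. Keep the final deuterium fraction at 85%, counting the water that comes in with the protein.
3. Leave it at 25 °C for roughly three hours.
4. Use the same quench, pepsin digestion and gradient as for your samples. Keep temperatures and delays the same as well, because the control must lose deuterium during analysis just as they did.
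5. Confirm that the peptides in your undeuterated map appear in the control. If some are weak, look into aggregation or an effect of the extra guanidine on pepsin.
6. For each peptide and time, compute percent uptake as 100 × (m − m0)/(mFD − m0). Here m is the sample centroid, m0 is the undeuterated centroid and mFD is the control centroid.
7. Subtract free from bound uptake and map the decreases that exceed replicate variation. These mark protection, which may reflect either direct contact or a conformational change.

If a peptide has no usable control value, present its uptake in daltons and label it uncorrected. You can still compare it between the free and bound states.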